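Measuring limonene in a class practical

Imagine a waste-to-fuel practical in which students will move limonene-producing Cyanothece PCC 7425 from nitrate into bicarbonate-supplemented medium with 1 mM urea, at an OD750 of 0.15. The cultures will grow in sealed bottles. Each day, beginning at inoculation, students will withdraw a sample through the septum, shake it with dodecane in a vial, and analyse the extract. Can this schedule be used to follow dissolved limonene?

The customary practice is to use dodecane from the first day, which has a drawback when it is layered over dilute urea cultures of this strain: growth and limonene recovery both suffer. Such overlays are best held back for about 72 hours. Here, however, the solvent meets only samples that have already left the bottle. The growing cells are never exposed, and postponing extraction would merely discard the early time points. Students should cap their vials promptly, measure against standards, and extract daily from inoculation as planned.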